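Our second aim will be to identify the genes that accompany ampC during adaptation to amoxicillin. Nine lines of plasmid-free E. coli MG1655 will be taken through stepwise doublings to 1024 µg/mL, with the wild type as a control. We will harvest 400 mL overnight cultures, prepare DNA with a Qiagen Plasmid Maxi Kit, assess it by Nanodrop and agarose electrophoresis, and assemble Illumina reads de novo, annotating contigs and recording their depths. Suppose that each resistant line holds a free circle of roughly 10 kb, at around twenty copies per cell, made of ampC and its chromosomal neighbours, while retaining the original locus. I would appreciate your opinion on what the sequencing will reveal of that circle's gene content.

The sequencing should recover the circle as a high-depth contig of about 10 kb, containing ampC and roughly ten neighbouring genes. A 10 kb circle is well suited to a plasmid maxi preparation.

Chromosomal carryover could conceivably blur the result, because it is inevitable and includes the same sequence. However, twenty copies per cell would give roughly twenty times the chromosomal depth even without purification, and alkaline lysis will enrich the circle much further. The background will form low-depth contigs, as in the wild type. Reads from the original locus will agree with the circle internally and be heavily outnumbered at its boundaries, where the abundant reads will instead join the two ends.

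The straightforward expectation therefore holds, and the gene content should be clear. Depending on the endpoints, expect some or all of frdABCD on one side of ampC, and blc, sugE and the ecn genes on the other. Aligning the nine contigs to MG1655 will give each line's boundaries and the shared set of genes that accompany ampC.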